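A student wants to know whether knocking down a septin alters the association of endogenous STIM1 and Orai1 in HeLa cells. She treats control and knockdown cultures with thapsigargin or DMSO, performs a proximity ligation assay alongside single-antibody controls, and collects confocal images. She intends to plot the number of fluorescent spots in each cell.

Each spot arises when two nearby antibody probes allow a DNA circle to form, which is amplified and fluorescently labelled. Store depletion concentrates both target proteins at small membrane junctions.

**1. Would equal counts after DMSO and thapsigargin show that association was unchanged?**

No. Spots may grow while their number holds steady. One untested explanation is that crowded amplification products merge and are counted once.

**2. What should she extract from the images?**

She needs count, integrated intensity and total spot area per cell, plus mean area, which is total area divided by count. Fiji's Analyze Particles provides these. Samples need equal amplification, background subtraction and a shared threshold set from the single-antibody controls. She should exclude noise without splitting or filtering out large spots.

**3. Which measure should decide the septin question?**

Laboratories disagree on whether counts increase, and the cause is untested, so she must check locally. Before examining the knockdown, she should commit to the measure that separates treated from untreated control cells most reproducibly. She then compares that response between cultures across independent experiments.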